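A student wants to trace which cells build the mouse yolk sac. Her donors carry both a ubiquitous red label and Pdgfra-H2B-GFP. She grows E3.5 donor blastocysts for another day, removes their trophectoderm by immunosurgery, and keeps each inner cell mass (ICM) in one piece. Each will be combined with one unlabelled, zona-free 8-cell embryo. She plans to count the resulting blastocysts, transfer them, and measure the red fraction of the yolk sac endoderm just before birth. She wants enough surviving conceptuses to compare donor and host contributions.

**1. How do the blastocysts she will count arise, and why might the count mislead her?**

Each forms as host cells try to surround an ICM that can no longer make trophectoderm. The ICM has epiblast on one side and polarised primitive endoderm (PE) on the other. PE placed against the blastomeres becomes enclosed, whereas PE facing the medium stays outside and occupies the place of trophectoderm. The likely, though unproven, explanation is that trophectoderm cannot spread over another polarised epithelium. Both arrangements can cavitate and implant, but the second fails before term. Random pairing would probably cost her many samples despite a reassuring blastocyst count.

**2. How should she assemble the pairs?**

She must put the PE against the host, with the epiblast facing away.

1. She locates the PE by its GFP under a fluorescence stereomicroscope. The red label cannot distinguish the faces.
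2. She moves the ICM and host into M2 with 300 µg/ml phytohaemagglutinin, keeping them apart.
3. She turns the green layer towards the blastomeres and nudges the two together until they stick.
4. She rinses the pair in M2 and cultures it in its own well in KSOM under oil.
5. She rechecks the orientation there, since a loose ICM could roll and reattach.
6. After about 24 hours, she transfers the embryos to the oviducts of day-one pseudopregnant recipients.

**3. How can she confirm success before committing many animals?**

The evidence behind the procedure is narrow, so she should grow a pilot batch for 48 hours and stain it for CDX2. A continuous CDX2-positive layer should enclose all red cells, and green nuclei on the outer surface indicate failure. She would need to validate the procedure afresh if she changed to freshly flushed E4.5 donors, dissociated cells, injection or two hosts per ICM, because those variations are untested.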